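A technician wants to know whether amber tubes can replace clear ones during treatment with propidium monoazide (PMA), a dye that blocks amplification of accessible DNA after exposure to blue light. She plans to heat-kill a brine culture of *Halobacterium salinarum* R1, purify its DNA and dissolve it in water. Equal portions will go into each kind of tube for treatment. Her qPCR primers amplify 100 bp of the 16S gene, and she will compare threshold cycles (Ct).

**1. Does the source of this material call for a modified assay?**

No. Trouble arises when PMA is applied to heat-killed R1 cells in brine, where it suppresses amplification weakly and some dead cells are counted as living. High salt weakens the dye. Even at 2 M NaCl, those cells need both an EDTA pretreatment and a long target, 579 bp, to reach about ten cycles of suppression.

Here, however, the dye will meet purified DNA in water. Both the brine and the cells will be gone. Such DNA is strongly suppressed with a target of around 100 bp, so her ordinary procedure and primers are appropriate.

**2. How should she carry out the comparison?**

She should dispense the same volume of one DNA stock into replicate pairs of clear tubes and replicate pairs of amber tubes. Under dim light, one member of each pair receives her normal PMA dose, such as 50 µM, and the other receives an equal volume of the dye's solvent.

All tubes then stand in darkness for 10 minutes before her usual blue-light exposure. Distance from the lamp, cooling and exposure time should match, with the two tube types interspersed. Afterwards, she should dilute all samples equally and amplify equal volumes with the 100 bp primers, using one fluorescence threshold throughout.

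**3. How should she interpret the readings and choose a tube?**

For each pair, she calculates ΔCt = Ct(with PMA) − Ct(without PMA). If the product doubles every cycle, the fold suppression is 2 raised to the power ΔCt. Five cycles would mean about thirtyfold suppression, and ten would mean about a thousandfold.

Because the DNA, solvent and lamp are shared, a consistently smaller ΔCt in amber tubes can be attributed to the tubes. She should run the comparison as planned, accept the amber tubes if they match the clear ones within replicate scatter, and otherwise keep using clear tubes.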